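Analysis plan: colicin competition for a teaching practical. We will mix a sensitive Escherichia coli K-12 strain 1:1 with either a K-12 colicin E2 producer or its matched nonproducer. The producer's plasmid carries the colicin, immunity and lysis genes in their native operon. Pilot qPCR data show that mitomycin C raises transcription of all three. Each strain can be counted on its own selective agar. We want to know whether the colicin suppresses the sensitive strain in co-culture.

The natural first move is to induce with mitomycin C and count survivors, and we will do that. Induction can mislead when a bacteriocin has no known exit route. Syringacin M, for example, probably stays inside its producers, so established mixtures need drying and regrowth to show suppression. Our operon includes a lysis gene, so induction also brings release, and drying is unnecessary. We will dose both mixtures equally and report log10(sensitive CFU with nonproducer / sensitive CFU with producer) across independent cultures. Values reliably above zero will indicate suppression.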